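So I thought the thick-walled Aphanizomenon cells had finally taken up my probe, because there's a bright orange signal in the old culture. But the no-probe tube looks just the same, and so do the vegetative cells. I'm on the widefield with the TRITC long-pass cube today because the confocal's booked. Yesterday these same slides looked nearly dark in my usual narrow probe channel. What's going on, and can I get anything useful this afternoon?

That's almost certainly autofluorescence. Green light excites phycobiliproteins in akinetes and vegetative cells, and the long-pass cube admits their emission and chlorophyll's, which your narrow channel mostly rejects.

This afternoon, borrow a band-pass cube (roughly 570 to 610 nm emission for Cy3) and compare probe and no-probe slides at identical settings, ideally alongside EUB338. If only vegetative cells label, suspect the akinete wall and next time try lysozyme at 10 mg/mL for 30 to 60 minutes at 37°C. If neither labels, check the probe and hybridization on a young culture, since old cells may be ribosome-poor. CARD-FISH is the fallback.

Without another cube, use today to count akinetes in brightfield and record positions for the confocal. Keep your best slides cold and dark, as weak labeling could still be there.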